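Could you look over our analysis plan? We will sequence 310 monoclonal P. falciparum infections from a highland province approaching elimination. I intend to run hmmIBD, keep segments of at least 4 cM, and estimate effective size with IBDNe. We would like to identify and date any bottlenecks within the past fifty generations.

Be ready for a false dip near generation 20. In simulated declines, segments from ancestors under 1.5 generations back cause part of it, and excluding them greatly reduces it. They're long, so your cutoff keeps them.

Because labs' results differ, simulate a smooth decline matching your sampling, markers and recombination rate. Use its genealogies to exclude those segments and overlapping calls in the same pair, then compare curves before and after.

Your real segments lack the ages this requires. Report the trend, and date a bottleneck only with independent support.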